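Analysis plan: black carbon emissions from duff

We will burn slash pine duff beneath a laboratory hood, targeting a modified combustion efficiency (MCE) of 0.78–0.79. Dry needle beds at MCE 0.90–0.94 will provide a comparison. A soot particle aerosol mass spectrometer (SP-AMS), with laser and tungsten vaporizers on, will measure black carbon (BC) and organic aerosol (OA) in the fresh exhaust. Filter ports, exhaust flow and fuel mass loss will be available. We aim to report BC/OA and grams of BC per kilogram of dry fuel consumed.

We will restrict the BC sum for duff smoke to C₁⁺–C₄⁺, at m/z 12, 24, 36 and 48. Under these conditions, C₅⁺ and larger clusters carry approximately 90% of the apparent BC signal and raise BC/OA above thermal-optical values. Charring of organics by the 1064 nm laser is the probable cause, but overlapping organic ions have not been excluded. The restricted sum restores agreement in either case. The full sum remains suitable for the dry needle burns.

1. We will collect parallel filters during each burn, analyze them by NIOSH-870 and correct for adsorbed vapor. Reference BC will be elemental carbon, and reference OA will be 1.8 times organic carbon.
2. For one smoldering sample, we will compare high-resolution C₅⁺ and larger clusters per unit OA with the laser on and off. If they persist with it off, we will try refitting the peaks or subtracting the laser-off signal multiplied by laser-on OA/laser-off OA. Resolved peaks seen only with the laser on will be taken to indicate charring or real refractory material.
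3. We will calculate BC/OA from the full and restricted sums over each filter interval. The full sum will be retained if it agrees with the filter. If only C₁⁺–C₄⁺ agrees, that sum will stand, and if neither agrees, the filter ratio will replace both.
4. We will avoid ranking duff burns by BC/OA, since even filters discriminate poorly so close to zero.
5. We will calculate each emission factor as background- and dilution-corrected BC concentration multiplied by total exhaust volume and divided by dry fuel consumed.

This last step requires absolute BC mass, for which the restricted sum has not been shown to be accurate. We will therefore base the reported emission factors on filter elemental carbon, give upper limits where it is below detection, and mark SP-AMS emission factors as provisional.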